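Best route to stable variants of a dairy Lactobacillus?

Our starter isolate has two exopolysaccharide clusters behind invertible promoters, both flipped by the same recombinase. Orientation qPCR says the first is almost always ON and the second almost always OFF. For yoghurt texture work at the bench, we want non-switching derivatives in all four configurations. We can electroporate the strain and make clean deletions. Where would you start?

Make one clean recombinase deletion. Expect ON/OFF, and expect the same from repeat attempts, because removing the enzyme only traps what was already there.

Next, electroporate that mutant with a curable, replicating plasmid expressing the recombinase. This restarts inversion and can make scarce configurations common. The precedent is a single Bacteroides enzyme, so use your qPCR to confirm that both promoters become well mixed. Then subculture without selection, find antibiotic-sensitive colonies, and confirm plasmid loss. Genotype those, keeping each configuration and checking that it stays fixed on passage.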